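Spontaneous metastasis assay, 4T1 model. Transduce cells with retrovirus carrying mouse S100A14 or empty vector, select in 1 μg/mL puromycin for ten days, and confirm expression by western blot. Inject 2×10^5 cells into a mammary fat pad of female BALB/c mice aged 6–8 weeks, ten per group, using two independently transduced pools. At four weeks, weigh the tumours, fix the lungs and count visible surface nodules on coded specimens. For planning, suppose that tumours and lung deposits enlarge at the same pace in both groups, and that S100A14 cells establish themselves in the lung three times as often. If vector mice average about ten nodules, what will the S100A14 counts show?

A deposit is counted only once it is large enough to see, so faster growth could raise the count without any extra spread. That would require S100A14 cells to form larger primary tumours or to reach visible size sooner in the lung. Here both enlarge at the same pace in the two groups, so a similar fraction of deposits will be visible at four weeks, and tumour weights should match. The counts will therefore follow how often cells establish themselves. Individual mice will vary widely, but a few dozen nodules can still be counted separately. S100A14 mice should average about thirty surface nodules, roughly three times the vector figure, with both pools.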